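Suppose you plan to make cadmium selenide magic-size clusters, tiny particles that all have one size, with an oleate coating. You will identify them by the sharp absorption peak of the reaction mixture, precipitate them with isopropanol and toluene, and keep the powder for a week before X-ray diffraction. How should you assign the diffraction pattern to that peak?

The mixture's spectrum cannot vouch for the powder. In oleate-capped cadmium sulfide clusters, this purification sometimes creates ordinary quantum dots, and temperature alone switches the clusters between two structures. Laboratories' results differ, and the selenide case is unsettled, but similar changes would give you a mixture's pattern.

Compare absorption spectra before and after purification, storage and diffraction. New long-wavelength absorption suggests dots, so try faster drying and recheck. Phenylacetic acid is a workable replacement coating for the sulfide. If the peak shifts, try another holding temperature. Assign the pattern only when the spectra match.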